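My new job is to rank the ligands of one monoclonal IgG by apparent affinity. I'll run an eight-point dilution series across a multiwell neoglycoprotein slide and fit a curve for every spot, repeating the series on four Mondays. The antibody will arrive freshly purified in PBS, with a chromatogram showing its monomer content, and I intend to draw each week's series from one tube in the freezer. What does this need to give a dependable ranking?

Each curve reports whatever binding the tube has that day, and IgG frozen in PBS can acquire false, apparently selective binding that increases with each thaw. Diluting that same tube won't tell me which binding is original, and analytical size exclusion can miss the change. So before any freezing, I'll add one part 10% BSA to nine parts antibody, multiply the concentration by 0.9, and prepare four single-use tubes for −80 °C. I'll also titrate never-frozen material, compare the vulnerable DNP-BSA and Kdo trisaccharide spots, and leave anything gained after freezing out of my ranking.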